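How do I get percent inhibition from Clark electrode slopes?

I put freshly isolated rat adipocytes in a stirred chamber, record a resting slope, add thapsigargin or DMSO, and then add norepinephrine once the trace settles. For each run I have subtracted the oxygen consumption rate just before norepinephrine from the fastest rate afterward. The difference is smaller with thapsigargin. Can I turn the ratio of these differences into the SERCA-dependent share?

A slope recorded after thapsigargin includes any respiration that the drug itself provoked. That extra consumption need not add to the norepinephrine maximum, so subtracting it can manufacture inhibition.

Go back to each trace and extract the rate before any addition (B), after drug or DMSO (D), and at maximum stimulation (P), normalized to cell number. With group means, use 1 − (P − B)drug / (P − B)DMSO. If P − D drops while P − B holds, a raised resting rate explains your result. Suspect SERCA dependence only if P − B also drops and the cells remain viable.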